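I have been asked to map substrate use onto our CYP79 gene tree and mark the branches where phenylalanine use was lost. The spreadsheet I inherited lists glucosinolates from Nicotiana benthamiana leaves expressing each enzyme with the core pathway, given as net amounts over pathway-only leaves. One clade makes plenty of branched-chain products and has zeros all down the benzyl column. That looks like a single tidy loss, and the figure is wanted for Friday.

Any loss I draw depends on those zeros. Active CYP79s can suppress the host's benzyl background, so leaves that merely matched the control might owe all their benzyl product to the enzyme.

I need the original readings, set beside the pathway-only control and a similarly active CYP79 that cannot use phenylalanine, even if that means new infiltrations. If benzyl vanishes with that enzyme but persists in this clade, weak activity is plausible, and I will request microsomal oxime assays. Meanwhile, I will code these tips as unknown and state that every assignment depends on the downstream genes used.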